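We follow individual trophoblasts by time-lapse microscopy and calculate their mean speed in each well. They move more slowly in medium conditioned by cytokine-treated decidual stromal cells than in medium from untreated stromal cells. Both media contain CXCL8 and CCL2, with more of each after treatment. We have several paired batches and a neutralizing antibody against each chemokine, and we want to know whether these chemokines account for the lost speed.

The usual test is one saturating antibody dose, but this also removes any signal the cells need for normal movement.

To see the consequence, let speed be f(x), where x is free chemokine. Suppose f rises and then falls. The control concentration C lies near the peak, and the treated concentration T lies beyond it. Neutralizing a fraction p gives speed f((1 − p)T). Saturation gives f(0), which may be as low as f(T), so a responsible chemokine looks irrelevant. Recovering f(C) calls for (1 − p)T = C, and hence p = 1 − C/T. The design follows from this.

1. Measure both chemokines in each pair of media and calculate p. Use it only as an untested guide for ranking batches, since it does not specify an antibody dose.
2. Because f is unknown and its peak may be narrow, titrate in the tracking assay itself. Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifting the range for potency and chemokine load.
3. Test the antibodies separately and together, since the pair may need less of each.
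4. Apply every dose to both media, because control medium reveals the cost of falling below C. Include isotype matched for total IgG in both, and a serum positive control.
5. From the speeds, calculate rescue = (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). An antibody-slowed control would set the target too low.
6. Take the lowest dose giving rescue near 1 without slowing controls. Confirm it and its neighbors on independent batches, retitrating when concentrations or the readout change.

The model predicts that rescue fades at high doses while controls slow and isotype does nothing. If controls slow without any rescue, try lower and intermediate doses. The curve's shape is inferred from thin evidence, and nonspecific antibody effects remain possible, so check it by adding graded recombinant chemokines to control medium.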